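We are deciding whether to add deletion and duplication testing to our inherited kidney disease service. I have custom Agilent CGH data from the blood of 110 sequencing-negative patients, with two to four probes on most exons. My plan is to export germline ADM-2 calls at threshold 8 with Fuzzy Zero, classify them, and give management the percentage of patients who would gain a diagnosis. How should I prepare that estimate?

A percentage taken from that export would probably understate the benefit and could still include false diagnoses. ADM-2 accumulates evidence across probes, letting lengthy low-level artifacts outrank genuine single-exon changes. Your settings might remove half of the genuine calls.

Rebuild the list first. Call at 6 without Fuzzy Zero, using centralization and GC correction, and take every interval with two or more probes whose mean log2 ratio exceeds 0.3 in magnitude. Next, count the probes reaching +0.5 for a gain or −0.8 for a loss. A call stays if at least a third qualify, with two needed in three-probe calls. Have two readers go through all the target genes, called or not, and confirm potential diagnoses independently.

Divide the patients with confirmed diagnostic findings by all those successfully tested, and give a confidence interval. List unresolved cases separately, and rerun some samples to show how much one hybridization misses.

This filter has had little independent testing and is unsuitable for mosaicism. Check what it retains among your small verified variants and known false calls.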